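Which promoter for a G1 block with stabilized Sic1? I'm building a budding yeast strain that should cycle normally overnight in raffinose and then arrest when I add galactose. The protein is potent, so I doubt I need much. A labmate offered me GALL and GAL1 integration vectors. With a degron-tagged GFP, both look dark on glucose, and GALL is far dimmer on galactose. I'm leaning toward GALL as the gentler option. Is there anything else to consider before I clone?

Best answer: Most people would choose GALL, reasoning that a dimmer promoter must also leak less, but shortening a promoter can damage its repression too. In raffinose, GALL has more basal activity than full-length GAL1 despite reaching only about 2% of its induced level. The likely reason is that it lacks one of the paired Gal4 sites that Gal80 needs for full inhibition.

Your dark cells cannot reveal this. Glucose brings in Mig1 repression, and the degron erases faint signals.

Put GFP without a degron behind each promoter, confirm single-copy integration, and grow the strains to steady state in your overnight raffinose medium. Subtract the fluorescence of GFP-free cells in that medium. Divide what remains by the similarly corrected signal of fully induced GAL1, and favor the smaller value. Keep your degron version for checking induction speed and uniformity.

I would clone into GAL1 now, and try a briefer galactose pulse if it proves excessive. Store the strain on glucose, and count arrested cells after the raffinose overnight and in a galactose-free control at your last time point.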